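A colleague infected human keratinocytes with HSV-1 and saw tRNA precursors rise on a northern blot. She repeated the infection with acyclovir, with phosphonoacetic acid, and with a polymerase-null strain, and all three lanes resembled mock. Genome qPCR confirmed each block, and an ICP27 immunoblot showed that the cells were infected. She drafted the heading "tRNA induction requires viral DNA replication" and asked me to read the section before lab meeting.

Lanes like these come from cells that have lost two things. Blocking the polymerase stops genome copying, and the shortage of templates sharply lowers total viral RNA. All three treatments share both effects, so their agreement cannot tell her which matters.

I would repeat the experiment with an ICP4 mutant added, since it fails to replicate but overproduces immediate-early transcripts. She should measure genomes, tRNA precursors, and total viral RNA in every condition, including the drugs. One ICP27 band cannot establish equal expression.

For sequencing, she should add spike-ins to equal amounts of total RNA before ribosomal depletion, check that rRNA is steady, and calculate viral reads divided by spike-in reads, times one million. Library size is misleading because host shutoff varies.

If the mutant induces precursors, confirmed by a second assay and with no genome amplification, replication is not strictly required. RNA amount would be a possible explanation, though an unproven one. If it fails, her heading remains plausible, but confounded unless some nonreplicating condition reaches the viral RNA level of an inducing infection.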